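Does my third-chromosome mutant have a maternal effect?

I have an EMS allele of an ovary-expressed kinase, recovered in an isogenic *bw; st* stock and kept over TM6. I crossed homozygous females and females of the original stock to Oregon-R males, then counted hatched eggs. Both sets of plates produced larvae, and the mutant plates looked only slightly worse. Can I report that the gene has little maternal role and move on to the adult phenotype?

Not yet. The unmutagenized parent can be subfertile itself. With *bw; st*, be prepared to lose about half the eggs, apparently before the first mitosis ends. Evidence for that figure is thin, so measure your own stock and never subtract it as a correction. Similar hatch rates can conceal different failures.

1. Cross mutant, parental and mutant/TM6 females to Oregon-R. The TM6 sisters show healthy hatching, but alone they can exaggerate your effect by masking recessive background defects.
2. Score 300 to 400 eggs each after 48 hours at 25°C. If the controls disagree substantially, hatching cannot settle this.
3. Fix short collections about 50 and 90 minutes after laying, at least 150 eggs per cross, and stain with DAPI. Through cycle 8, cycle ≈ 1 + log2(nuclei). Estimate later cycles from peripheral nuclei.
4. Fit an ordinal logistic regression of cycle on genotype and collection time. Refit after removing, from every genotype, embryos stalled where the parent's stall. Report both fits and the fractions removed.

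A maternal effect is supported if the controls now agree and the mutant differs from both. If your mutation acts at the excluded stage, you need outcrossing or transgenic rescue.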